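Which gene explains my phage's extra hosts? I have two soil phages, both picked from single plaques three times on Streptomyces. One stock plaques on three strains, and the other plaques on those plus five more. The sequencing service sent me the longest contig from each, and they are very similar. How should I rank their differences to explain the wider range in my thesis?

First establish that this genome made those extra plaques. Three picks can leave an unrelated second phage in the stock, and keeping only the longest contig would hide it. Get all reads from the assayed stocks, assemble de novo, and examine every well-covered contig. Check electron micrographs for two particle types. If tail lengths clearly differ, their ratio should approximate the tape measure gene length ratio, suggesting which genome is which. Finally, test plaques from the five extra hosts by genome-specific PCR, alongside uninfected lawn. Rank genes only once the range belongs to your phage.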